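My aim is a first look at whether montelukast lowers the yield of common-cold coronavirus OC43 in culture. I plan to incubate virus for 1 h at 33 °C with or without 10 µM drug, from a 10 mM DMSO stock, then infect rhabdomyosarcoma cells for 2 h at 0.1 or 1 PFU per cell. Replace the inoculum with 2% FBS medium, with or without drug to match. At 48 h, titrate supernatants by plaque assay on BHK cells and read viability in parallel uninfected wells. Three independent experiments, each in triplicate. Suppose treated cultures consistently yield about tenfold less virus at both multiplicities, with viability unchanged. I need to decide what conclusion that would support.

Let's work out what differs between our two arms besides montelukast. Diluting 10 mM to 10 µM introduces 0.1% DMSO, which the untreated arm apparently lacks. Solvent can affect membranes and cells, but this concentration is generally well tolerated by cultured cells and enveloped viruses. It would have to remove 90% of the yield at both multiplicities while leaving viability unchanged, which is implausible. Matching the DMSO is easy and worth doing, but its absence would not overturn this result.

We might also carry drug into the plaque assay. Countable wells will probably need at least a hundredfold to thousandfold dilution, leaving 0.1 µM or less, so inhibition on the BHK cells is unlikely to explain the gap.

Could we simply have fewer healthy cells making virus? The parallel wells argue against toxicity on anything like the necessary scale. They cannot exclude subtler changes in host function, but those would be possible mechanisms for a real reduction in yield.

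We could therefore conclude that 10 µM montelukast, present before and throughout infection, lowers the 48-hour infectious yield of OC43 in rhabdomyosarcoma cells about tenfold without detectable cytotoxicity. That answers the first-look question. Because both virus and cells were exposed, we could not yet say whether it acts on the particle, on entry or on a later step, and the result would not establish efficacy in patients. A dose response and a time-of-addition experiment would be the natural next steps.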